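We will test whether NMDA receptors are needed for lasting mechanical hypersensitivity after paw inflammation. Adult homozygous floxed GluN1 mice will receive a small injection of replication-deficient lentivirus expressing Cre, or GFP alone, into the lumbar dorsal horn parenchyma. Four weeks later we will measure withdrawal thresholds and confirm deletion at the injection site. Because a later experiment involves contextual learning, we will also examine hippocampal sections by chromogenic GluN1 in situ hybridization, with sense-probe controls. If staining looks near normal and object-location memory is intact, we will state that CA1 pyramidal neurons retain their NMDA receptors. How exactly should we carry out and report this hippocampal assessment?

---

Normal looking hippocampal staining could conceal a real deletion. Chromogenic signal saturates, neighbouring cells can mask scattered negative neurons, and a probe outside the floxed region may detect a residual transcript. Object-location memory can also survive partial receptor loss. These limitations would matter greatly if there were a plausible way for Cre to reach CA1.

Here there is very little opportunity. A small lumbar parenchymal injection of replication-deficient lentivirus stays largely local and cannot propagate across synapses. Even retrograde uptake would not be expected to reach CA1 pyramidal neurons, which do not project to the lumbar cord. Leakage into cerebrospinal fluid should be too small and dilute to cause appreciable hippocampal deletion. The mice carry no inherited Cre driver, so developmental or germline recombination is not a concern either. The assessment is thus confirming something already very likely, and electrophysiology or cell-by-cell genotyping would be disproportionate.

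It can go ahead as planned. Take several matched sections through the hippocampus of each Cre and GFP mouse, process them together with the sense controls, and use the same development time, stopping before saturation. Use an antisense probe within the deleted region, so that the spinal injection site can show that the method detects loss. Score the CA1 pyramidal layer blind to treatment for signal intensity and unstained patches, treating the animal as the unit of analysis. Report the probe coordinates, animal numbers, representative images and group differences with confidence intervals, alongside object-location discrimination and total exploration time.

If the results are as anticipated, a suitable statement is: "CA1 GluN1 mRNA staining and object-location memory were comparable between Cre and GFP mice, consistent with retention of NMDA receptors in CA1 pyramidal neurons after local spinal deletion." That conclusion can be held with high confidence, chiefly because the delivery route makes hippocampal recombination so improbable.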